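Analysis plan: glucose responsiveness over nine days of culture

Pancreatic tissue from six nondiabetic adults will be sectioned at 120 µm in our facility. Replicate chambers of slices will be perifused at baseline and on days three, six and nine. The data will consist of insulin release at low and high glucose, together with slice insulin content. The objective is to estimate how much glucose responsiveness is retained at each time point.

Baseline will be defined as perifusion after a 24-hour rest in culture. Slices tested on the day of sectioning yield a lower stimulation index, which would raise every retention estimate. Any same-day runs will therefore be excluded from the reference value.

For each chamber, the index will be mean stimulated release divided by mean basal release, following an identical washout. Chambers will be averaged within donor and day. Each later index will be divided by that donor's rested index, and these ratios will be summarized with the donor as the unit of analysis. Absolute basal and stimulated insulin will be tabulated alongside them, as will secretion relative to content.

Is resting certain to give the right baseline? No. It is known to raise the index in this type of preparation, which makes it a more demanding reference for cultured tissue. However, 24 hours may not be the optimal interval, and which timing lies closer to secretion in the donor is unresolved. We will accordingly fix the interval at 24 hours for all donors and state every conclusion relative to that baseline.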